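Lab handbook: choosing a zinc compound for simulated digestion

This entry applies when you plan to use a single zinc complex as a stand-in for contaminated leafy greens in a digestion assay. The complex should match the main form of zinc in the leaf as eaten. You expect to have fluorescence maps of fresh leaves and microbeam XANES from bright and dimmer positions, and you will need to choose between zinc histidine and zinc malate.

Choose the compound from a bulk spectrum, because the assay represents the entire leaf. In zinc-rich spinach, hotspots can look histidine-like and ground tissue malate-like even when microbeam points broadly agree. Other greens need checking.

1. Measure bright points, dimmer points and a broad intact area at one beamline, so that instrument differences cannot decide your choice.
2. Grind that tissue and remeasure it, because grinding might shift zinc between ligands.
3. Calibrate against zinc foil and fit with identical standards. The histidine complex has a lower, broader white line, but its edge is only about 1 eV lower.
4. Compare successive scans, so that you can exclude damaged ones.
5. Fit the broad intact spectrum as a mixture of the points. Failure indicates that they missed a pool and could mislead your choice.
6. Compare the intact and ground spectra. A change indicates a preparation artifact, in which case work from the intact one.
7. Prepare the complex that dominates the bulk fit, and record the points as local results with their relative loadings.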